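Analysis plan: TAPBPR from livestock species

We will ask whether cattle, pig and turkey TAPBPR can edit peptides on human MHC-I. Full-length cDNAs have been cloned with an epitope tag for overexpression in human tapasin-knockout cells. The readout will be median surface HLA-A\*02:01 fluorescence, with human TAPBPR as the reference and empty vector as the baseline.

**Constructs.** The primary comparison will use each luminal domain fused to the HLA-G transmembrane domain, permitting surface expression. Full-length results will be secondary, because natively anchored human TAPBPR rescues even when the TN6 mutations prevent binding to folded MHC-I. That rescue probably reflects chaperoning of nascent chains and cannot establish editing.

**Scoring.** Within each format, we will calculate (test construct − vector)/(human wild type − vector).

**Acceptance criterion.** Human wild type and TN6 will first be run in both formats, since support for their contrast is limited to one overexpression system. We expect substantial native TN6 rescue. We will treat chimera scores as an editing proxy only if wild type rescues and chimeric TN6 is close to zero.

**Negative results.** We will record total and surface TAPBPR. No ortholog will be declared inactive from staining alone, because an active protein that accumulates internally might sequester MHC-I.

**Confirmation.** All three purified ectodomains will undergo polarization assays of peptide loading. We will fit single exponentials and compare slopes of apparent rate against TAPBPR concentration.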